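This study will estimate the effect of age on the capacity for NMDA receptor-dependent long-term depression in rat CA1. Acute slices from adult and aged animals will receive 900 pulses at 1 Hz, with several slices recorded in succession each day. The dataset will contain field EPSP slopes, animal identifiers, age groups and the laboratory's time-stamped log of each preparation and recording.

The outcome will be percentage LTD, defined as 100 × (1 − mean slope 30–40 minutes post-train / mean baseline slope).

The primary comparison will use trains begun 5–7 hours after dissection, with start times balanced between ages. Equal rest alone is inadequate because LTD develops over hours in cut tissue and lags in aged slices. Early sampling can thus produce a large deficit that later fades, while pooling the whole day obscures the pattern.

Because support for this window comes from a single laboratory, a pilot will chart LTD against time since dissection for each age. If either curve is still climbing, the window will be moved later before the main data are collected. Blockade by 80 µM D-APV will be verified within it.

A mixed model will include age, time window and their interaction, with slices nested within animals. Estimates for 3–5 and 5–7 hours will be presented separately. Only a deficit at the shared plateau will be described as reduced capacity. An early deficit will still be reported, since its relevance in vivo is unresolved.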